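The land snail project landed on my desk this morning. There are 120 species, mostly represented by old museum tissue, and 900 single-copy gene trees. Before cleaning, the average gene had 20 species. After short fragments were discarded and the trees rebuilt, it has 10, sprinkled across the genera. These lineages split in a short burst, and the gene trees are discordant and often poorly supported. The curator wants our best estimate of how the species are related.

A rushed tree could misplace species because I picked the program for noisy genes and overlooked how empty they are. Poor support tempts me toward hybrid weighted ASTRAL. It does outperform unweighted ASTRAL-III when genes randomly lack 20–60% of species, but the order can flip around 80%, noise notwithstanding. Nobody knows whether the weights or the different search algorithms are responsible.

My genes lacked about 83% before cleaning and now lack 110/120, or 92%. Simply falling back on ASTRAL-III is therefore unsafe too. It can deteriorate badly past 90%, even if it coped with the unfiltered data.

I will start by tabulating absences per gene and checking them against the taxonomy. Genes limited to single clades would point me toward support-weighted ASTRID, though that advice only has backing up to nearly half missing. Ours look scattered.

Next I will give the same trees to Asteroid, unweighted ASTER and ASTRAL-III, expecting Asteroid to be the best of the three. I will then repeat ASTRAL-III with Asteroid's splits added to its search, which should remove most of its handicap.

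The inputs will be the trees as they came from the tree search. ASTRAL-III needs neither supports nor collapsed branches, and a further pass to add supports might split identical sequences arbitrarily.

ASTRID is cheap enough to add, provided imputation of unobserved pairs is on. It is not statistically consistent under random deletion and has a mixed record on data this thin, so it will not settle disagreements.

Finally, I will mark conflicting clades for the curator. These cutoffs have limited support, and neither Asteroid nor unweighted ASTER has been ranked against weighted methods. If the choice stays doubtful, I will simulate genes on a plausible snail tree, delete sequences to match our matrix, re-estimate trees and supports, and compare Robinson–Foulds errors across paired replicates.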